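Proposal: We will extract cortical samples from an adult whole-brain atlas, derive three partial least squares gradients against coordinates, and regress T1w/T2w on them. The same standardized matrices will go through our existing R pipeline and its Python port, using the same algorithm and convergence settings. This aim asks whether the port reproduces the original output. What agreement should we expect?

Review: The axes here are estimated within one relatively uniform part of a larger system. That can cost explanatory power, probably because differences between parts help to reveal the system's overall directions. Indeed, gradients fitted across the brain can explain cortical myelination better than gradients fitted within cortex.

Such a loss may well occur here, but both programs receive identical input and would suffer it equally. It cannot change whether one reproduces the other, so the cortical subset is adequate.

Proceed as written. A correct port should give the same scores to within numerical tolerance, apart from possible sign reversals, and the same fitted T1w/T2w values and R². Set the tolerance beforehand, align the signs, and treat any larger discrepancy as an implementation difference to be traced.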